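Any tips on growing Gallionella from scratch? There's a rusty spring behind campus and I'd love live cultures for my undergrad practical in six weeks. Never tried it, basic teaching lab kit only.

Six weeks is enough for an enrichment, though probably not a pure culture. Use gradient tubes, with 1 mL of FeS in 1% agarose under 5 mL of filter-sterilized spring water containing 0.15% agarose. Adjust to about pH 6.3 with soda water and leave air above.

Borrow freshly precipitated FeS if possible, since making it needs a fume hood. Otherwise, try iron powder in the plug.

Inoculate this week with 10 µL of fresh, fluffy mat at several dilutions, and keep them dark at 15 to 20°C beside uninoculated controls. Look for a sharp orange band within two weeks, check for twisted stalks at 400×, and transfer every week or two.

Collect fresh mat the day before class too, as it often shows the best stalks.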